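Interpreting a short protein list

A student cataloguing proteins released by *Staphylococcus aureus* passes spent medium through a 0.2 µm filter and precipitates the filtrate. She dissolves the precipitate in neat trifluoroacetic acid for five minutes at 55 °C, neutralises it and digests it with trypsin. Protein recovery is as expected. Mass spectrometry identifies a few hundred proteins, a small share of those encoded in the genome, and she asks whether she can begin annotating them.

Lists like this arise because only part of the proteome reaches the medium, through secretion, shedding or cell death. Whole-cell coverage is therefore the wrong benchmark.

When intact *S. aureus* cells are the starting material, brief acid treatment can sharply reduce peptide identifications despite normal protein recovery, and bead-beating is preferred. This sample came from a filtrate, so there were no cells to open. The student should proceed normally: filter identifications at a 1% false discovery rate, remove medium-derived contaminants, and annotate the remaining proteins by function and predicted location.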